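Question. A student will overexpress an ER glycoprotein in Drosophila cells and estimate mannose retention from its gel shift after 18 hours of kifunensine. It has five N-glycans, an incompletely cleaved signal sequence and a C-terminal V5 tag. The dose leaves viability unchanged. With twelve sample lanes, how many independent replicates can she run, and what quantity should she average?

Model answer. Toxicity is the obvious concern with long treatment, but this dose does not reduce viability.

More important is that one readout, migration, must report on a molecule that can vary in two ways. Distinct states can migrate alike and be recorded as the anticipated one, as when a six-subunit protein leaves a sizing column at the position for four. Here, increased retention of a 2–4 kDa signal sequence would resemble 0.8–3.2 kDa of mannose. Six simple pairs could yield a precise overestimate.

Overexpressed EDEM1 gives grounds for suspicion: after prolonged kifunensine it runs slowly even when deglycosylated, possibly owing to delayed signal cleavage. Whether this happens in her cells needs checking.

She should run three replicates of four lanes each: denatured control and treated lysates, with and without PNGase F, keeping digests adjacent and confirming complete digestion. For each replicate, she should subtract the digested gap from the undigested gap, then average those differences as the approximate glycan contribution. Any persistent shift should be reported separately, with its cause unassigned.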